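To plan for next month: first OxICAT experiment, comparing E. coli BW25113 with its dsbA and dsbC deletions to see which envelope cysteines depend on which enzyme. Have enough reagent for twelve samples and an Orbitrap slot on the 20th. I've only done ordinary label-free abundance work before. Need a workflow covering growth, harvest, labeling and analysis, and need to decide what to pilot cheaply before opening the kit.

I'd run four biological replicates per strain.

1. Pilot now with NEM blocking, TCEP and fluorescent maleimide. Omitting TCEP should abolish the signal. Check protein recovery. Aeration lets some substrates oxidize without DsbA, so compare parent and dsbA by OmpA AMS blot in both shaken flasks and completely filled screw-cap tubes.
2. Grow from thin inocula in cystine-free MOPS glucose to OD600 0.4 (earlier if growth slows), then quench directly in 10% TCA. Use filled tubes for all twelve if they widen the difference, and recheck key hits in air, where dependence may be weaker.
3. Label 100 µg with light ICAT in deoxygenated urea/SDS buffer, pH 8.5, for two hours at 37 °C. Precipitate, reduce with TCEP and label with heavy ICAT.
4. Digest, purify by cation exchange and avidin, and cleave the biotin, finishing by the 15th.
5. Quantify heavy/(heavy + light) from MS1 pairs (9 Da per cysteine), testing the software beforehand. Call shifts above 20 points at 5% FDR.

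I'd save lysate for label-free analysis, since DsbC substrates may stay oxidized but mispaired and get degraded.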